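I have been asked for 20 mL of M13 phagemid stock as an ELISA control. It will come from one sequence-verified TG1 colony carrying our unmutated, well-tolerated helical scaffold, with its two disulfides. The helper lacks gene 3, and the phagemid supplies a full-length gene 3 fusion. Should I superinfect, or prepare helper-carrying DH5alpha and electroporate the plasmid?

A helper without gene 3 raises the question of infectivity, but the full-length fusion supplies the missing protein.

These producers will have pili and sit among their own particles. With randomized libraries, that arrangement can give titers several logs below the parent's, possibly because harmful variants get into other cells. For that to happen, though, there must be harmful variants to pass around. My flask will contain only the parent, which the host tolerates, so any particle entering a cell brings the construct it already has.

Making a new batch of competent cells would gain me nothing. I'll grow the TG1 to mid-log phase, superinfect as usual, and harvest and titer the supernatant the next morning.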